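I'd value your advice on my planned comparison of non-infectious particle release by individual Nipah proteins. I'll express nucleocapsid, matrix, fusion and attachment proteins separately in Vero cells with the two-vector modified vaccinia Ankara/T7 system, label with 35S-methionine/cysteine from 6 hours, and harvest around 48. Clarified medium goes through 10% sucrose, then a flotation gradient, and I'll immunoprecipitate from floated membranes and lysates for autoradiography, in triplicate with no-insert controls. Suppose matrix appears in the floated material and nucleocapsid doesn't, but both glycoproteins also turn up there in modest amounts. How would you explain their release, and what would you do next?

Material that pellets and then floats is membrane-associated, so the question is how those membranes left the cells. The vector is one candidate, since MVA disturbs host metabolism and could cause shedding by 48 hours, and no-insert controls cannot show passive carriage of a Nipah protein. However, MVA assembly is restricted in Vero cells, and absent nucleocapsid argues against wholesale trapping of cytoplasm in debris, although it says less about membrane proteins. The vector could alter the amounts, but is unlikely to be necessary for release: viral glycoproteins at the cell surface commonly leave in vesicles without any poxvirus.

The other limit is that flotation cannot distinguish protein-driven budding from incorporation into vesicles that cells normally shed. Modest release fits either.

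I would read this as fusion and attachment proteins each being released inefficiently in membrane vesicles or virus-like particles, independently of matrix, with matrix probably the main budding driver. Next, repeat with plasmid expression, where I expect glycoprotein release to persist, and examine the particles by density gradient and immunogold electron microscopy. Then coexpress the proteins to see whether matrix shifts the glycoproteins into a common particle population and recruits nucleocapsid.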